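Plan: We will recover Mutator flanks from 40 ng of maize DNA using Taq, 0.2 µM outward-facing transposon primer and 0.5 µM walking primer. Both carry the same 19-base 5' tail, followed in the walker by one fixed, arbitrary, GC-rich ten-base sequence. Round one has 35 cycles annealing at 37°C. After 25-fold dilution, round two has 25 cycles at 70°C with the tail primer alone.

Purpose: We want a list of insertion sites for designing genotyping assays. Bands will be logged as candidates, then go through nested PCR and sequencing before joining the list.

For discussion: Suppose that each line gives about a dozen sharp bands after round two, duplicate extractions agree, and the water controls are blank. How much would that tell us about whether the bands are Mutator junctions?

At 37°C, the ten GC-rich bases of our walker can anneal at many places in maize DNA, including imperfect matches. Wherever two such sites face each other within a few kilobases, the walker can make a product on its own. It is also our more abundant primer, and we give it 35 permissive cycles on a large, repetitive genome in which Mutator ends are comparatively rare.

Those products carry the tail at both ends, exactly as a real junction does. So do any made by the transposon primer landing in the wrong place. When we move to round two, the tail primer has no way to tell them apart. Annealing at 70°C discourages fresh mispriming on genomic DNA, but the unwanted products already have perfect sites, and the dilution reduces everything equally. We might hope that molecules with the walker at both ends would fold into hairpins and be suppressed. However, real junctions share 19 bases of that inverted repeat, and suppression mainly affects short molecules, so we can't count on much enrichment.

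Blank water controls would argue against reagent contamination and primer-only artefacts, but these products need maize DNA. Agreement between extractions would show that amplification is reproducible, as we'd expect from a fixed primer on a fixed genome. Even differences between lines could be ordinary polymorphism at walker sites. A dozen sharp bands is plausible for Mutator, and just as plausible for an arbitrary-primer fingerprint.

Sequencing should keep false candidates off our final list, so the main risk is spending our effort on them while recovering few insertions. Nested PCR alone may not settle it, since a reaction containing the tail primer or walker can amplify the same unwanted molecules again.

We can be quite sure, then, that this result would tell us very little about whether the bands are junctions. Before processing the whole panel, we should take a couple of lines through both rounds with and without the transposon primer and run them side by side. Bands that persist without it are very likely walker products. Those that depend on it remain candidates, which we accept only when the read shows Mutator terminal sequence beyond our primer, running into flanking DNA.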